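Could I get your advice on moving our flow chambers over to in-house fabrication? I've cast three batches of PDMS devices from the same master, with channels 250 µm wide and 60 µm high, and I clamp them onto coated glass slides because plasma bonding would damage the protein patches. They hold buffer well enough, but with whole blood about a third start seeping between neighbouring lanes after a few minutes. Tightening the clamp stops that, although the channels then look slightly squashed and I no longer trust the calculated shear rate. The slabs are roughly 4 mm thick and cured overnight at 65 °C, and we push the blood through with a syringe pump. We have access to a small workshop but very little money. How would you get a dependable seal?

I'd switch the pump to withdrawal and pull the blood through from an open reservoir. Pushing pressurises the channels and lifts the PDMS, especially as thrombi raise the resistance, whereas suction helps hold it down, so a light clamp should be enough. Keep the connections airtight and prime carefully, since leaks will now draw in bubbles.

If some devices still fail, try these in order:

- Even out the load with a rigid acrylic or aluminium plate, about 5 to 10 mm thick, and machine spacers so that tightening stops at the same slight compression every time.
- Cure on a levelled shelf and trim any raised rim, because a wedged slab clamps unevenly.
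- Clean the PDMS with adhesive tape, and keep the glass between lanes free of dried salts and excess liquid.

Test with dyed buffer in alternate lanes, partly restricting the inlets to mimic clots, then confirm with blood for a full run. Check the clamped height by focusing on the floor and ceiling of a dry channel. At fixed flow, a 10% loss of height raises wall shear by roughly 20%.

Should seepage persist, make a new master with lanes at least 1 mm apart and a surrounding vacuum groove, which can replace the clamp. Meanwhile, using alternate lanes costs nothing.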